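A fisheries analyst would naturally assume that a boat visiting port leaves a tracking position there. But transmitters can go quiet near harbour, so software that insists on such a position joins two trips into one overlong voyage. Landing receipts can reveal the missing visit.

I also read about fly mutants made by excising a transposon. Keeping only lines with an altered PCR band can discard one that lacks detectable protein, possibly through a small regulatory lesion farther away. Antibody staining finds it. In both accounts, genuine cases are lost for lacking a customary sign.

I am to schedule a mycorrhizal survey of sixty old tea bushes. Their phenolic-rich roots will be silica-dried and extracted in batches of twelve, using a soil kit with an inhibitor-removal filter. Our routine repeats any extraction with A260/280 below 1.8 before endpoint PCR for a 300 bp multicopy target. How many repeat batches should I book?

That number depends on a gate which never tests what I need. The ratio is my in-port position or altered band, and an impure extract that amplifies is my unrecorded visit or overlooked mutant. PCR would supply the independent evidence, as receipts and staining do. Since ultraviolet absorbers aren't necessarily polymerase inhibitors, I could end up repeating all five batches needlessly.

Coffee-root DNA from such kits can give the band with A260/280 around 1.1 and A260/230 around 0.3, whereas slightly cleaner-looking CTAB extracts can fail. For tea, that is only grounds for suspicion. I'll therefore extract one batch from visibly colonised roots, dilute everything to a nominal 20 ng/µL, and run 2 µL per 25 µL reaction with a no-template control. If the ratios mislead here too, poor scorers should give bands. I'll book repeats according to how many still fail after trying more and less template.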